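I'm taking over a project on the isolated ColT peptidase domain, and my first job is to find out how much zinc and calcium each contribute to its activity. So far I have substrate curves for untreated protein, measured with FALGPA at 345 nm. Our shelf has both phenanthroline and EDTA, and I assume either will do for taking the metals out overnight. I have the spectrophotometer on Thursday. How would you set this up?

Use EDTA, and include a sample that gets both metals back. Overnight phenanthroline permanently removes about half this domain's activity, whichever of the two ions you then supply. Findings elsewhere are mixed, so verify this with a small trial of each chelator.

On Wednesday, leave enzyme at 4 °C with and without 10 mM EDTA. On Thursday, desalt into metal-free 250 mM Tricine, 400 mM NaCl, pH 8.2. Give each preparation, at 0.1 mg/ml, nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.

Measure about 10 µg/ml enzyme in matching buffers at 25 °C across 0.03 to 3.5 mM FALGPA, with independently repeated triplicates. Fit v = Vmax[S]/(Km + [S]) and normalize to unchelated enzyme given both ions.

Single metals should do little, while the pair should roughly quadruple activity from a clearly nonzero start. For your lowest baseline, assay another stripped sample in 1 mM EDTA. Don't assume these expectations extend to collagen or the full-length enzyme.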